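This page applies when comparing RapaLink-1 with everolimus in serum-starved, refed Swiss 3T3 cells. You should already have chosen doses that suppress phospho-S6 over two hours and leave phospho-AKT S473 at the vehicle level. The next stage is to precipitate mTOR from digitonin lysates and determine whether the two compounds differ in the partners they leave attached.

1. Treat Raptor and Rictor as responsive to both drugs. These FKBP12-recruiting compounds can reduce recovery of both at AKT-sparing doses, because preserved phosphorylation does not guarantee that a complex survives extraction.

2. Include starved and refed vehicle controls, since blocking the normal rise after feeding can resemble complex loss.

3. Dose during the last of twelve starvation hours and through one hour of refeeding, giving associations time to change. Recheck both phosphoproteins in those lysates.

4. Compute partner / precipitated mTOR, and divide by the vehicle value. Normalizing to Rictor would conceal a shared decline.

5. Collect about four or more matched biological replicates, and confirm by reciprocal IP with denaturing blots, to guard against noise and epitope masking.

6. Run sapanisertib at the lowest dose that suppresses substrate phosphorylation, to see whether inhibiting the kinase is enough to lower recovery.

7. Describe decreases as reduced recoverable association, because separation could occur during lysis. The mechanism is unresolved and few conditions have been examined, so verify the pattern in this line.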